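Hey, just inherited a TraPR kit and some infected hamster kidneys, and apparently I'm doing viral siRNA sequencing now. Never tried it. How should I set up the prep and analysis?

Start with a pilot on one infected and one mock kidney. TraPR isolates intact Argonaute complexes, so you need fresh or snap-frozen tissue. If yours is in TRIzol, make ordinary small-RNA libraries instead.

1. Confirm infection by qPCR. Treat native lysate as infectious and work at your virus's containment level.

2. Homogenize roughly 10 to 20 mg cold in TraPR lysis buffer, checking the kit's input limit. Clarify well and save some lysate for total RNA.

3. Run the column and keep the flow-through and elutions, because Argonaute complexes pass through while free RNA sticks. Extract with a carrier, and expect yields too low for NanoDrop.

4. Add spike-ins and make ligation-based libraries, ideally with randomized adapters to reduce bias. Remove adapter dimers and aim for 20 million reads each, with at least three animals per group after the pilot.

5. Trim with cutadapt, keep 18–35 nt, and map to hamster and virus together with Bowtie, allowing up to one mismatch.

6. Look for a peak near 22 nt on both strands, 2-nt 3' duplex overhangs and enrichment over total RNA.

If your virus is LCMV, map with soft clipping in STAR, include clipped bases in read length, and tally segment-end reads with a nontemplated 5' G separately. These 20–21-nt fragments survive TraPR but appear largely Dicer-independent. Keep other terminal reads, which may be siRNAs.

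Viral siRNAs are often scarce in mammalian tissue, so judge the prep by miRNA enrichment and loss of tRNA and rRNA fragments. If those look good but viral reads are few, sequence your highest-load samples deeper.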